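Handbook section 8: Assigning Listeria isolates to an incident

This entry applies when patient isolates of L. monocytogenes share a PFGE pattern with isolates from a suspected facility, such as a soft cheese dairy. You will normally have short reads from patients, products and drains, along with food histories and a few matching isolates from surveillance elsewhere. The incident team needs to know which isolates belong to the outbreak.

An unrelated isolate can be fewer core alleles from outbreak members than some members are from one another, because separate businesses can harbor one lineage. Assign membership by clade, even below the usual seven-allele cutoff.

1. Sequence many product and environmental isolates to distinguish shared variants from individual ones. Add unrelated PFGE matches as controls, and an outgroup such as the same sequence type with a different pattern.

2. Call core genome MLST alleles both with and without assembly, and combine the results (summary calls in BioNumerics). Ignore missing loci pairwise. Assembly-based calls alone can serve. Assembly-free calls alone can misplace an outsider, possibly through uncalled loci.

3. Build a neighbor-joining tree rooted on the outgroup. This choice is crucial because it permits unequal rates of change. UPGMA assumes equal rates and may join a close outsider ahead of a divergent member. Single linkage also joins by raw distance, and minimum spanning trees can be ambiguous.

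4. Provisionally accept the clade holding the facility isolates and linked cases. Report distances beside the tree so readers can see any overlap.

5. Always confirm with whole-genome MLST, SNPs or both, since very few loci may mark the boundary. For SNPs, map to a close, preferably closed genome, filter clusters of three or more variants within 1,000 bases, and build a bootstrapped maximum likelihood tree. Recheck counts without the outgroup. Read the branching, because SNP distances can overlap too.

6. Verify that the controls fall outside, and list the variants separating each excluded isolate from all members. Inspect reads wherever methods conflict, as they count indels, intergenic changes and tandem repeats differently. Decide membership together with exposure and traceback findings.

These preferences rest on limited evidence, and neighbor joining may not always succeed. The controls let you check it in each incident.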